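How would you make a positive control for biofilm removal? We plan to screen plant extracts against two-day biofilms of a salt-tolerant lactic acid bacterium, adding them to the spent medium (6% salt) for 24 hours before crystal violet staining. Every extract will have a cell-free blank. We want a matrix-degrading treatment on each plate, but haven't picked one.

Best answer: Plant pigments sticking to the plastic would be most people's worry, and your blanks account for that. Your control, though, has to lower a signal, and degrading something doesn't guarantee it. Material that is damaged yet retained may become easier to stain. Pick a reagent that misses your biofilm's scaffold, and the "removal" wells could be the darkest, making you reject sound plates.

Try DNase I first. Even two-day biofilms of these bacteria may depend on extracellular DNA, and the enzyme can cut staining when added directly to medium as salty as yours. Proteinase K and periodate can push staining up, conceivably by relaxing the layer without dislodging it.

Strains differ, so test all three on your 24-hour schedule, each against its entire buffer. Subtract blanks, divide treated by control, and adopt the one whose ratio stays well below one across independent cultures.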